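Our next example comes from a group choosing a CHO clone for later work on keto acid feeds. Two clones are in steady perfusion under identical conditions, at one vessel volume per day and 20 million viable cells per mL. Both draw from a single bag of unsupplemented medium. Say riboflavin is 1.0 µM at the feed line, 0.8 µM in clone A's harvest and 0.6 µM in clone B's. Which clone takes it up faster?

May we use one inlet value for both? Recall when that goes wrong. If one medium contains millimolar keto isoleucine, it can lose much of its riboflavin before reaching the cells. Borrowing the control's inlet then makes that loss look like uptake, so each finished medium needs its own measurement.

Now look at what feeds these vessels. It is one bag, with no keto acid added, and the concentration was measured at the feed line. That value really is the inlet for both clones, so we go ahead with the ordinary balance.

Uptake is the perfusion rate times the difference between inlet and outlet, divided by viable cell density. For A, the difference is 0.2 micromoles per liter. Multiply by one volume per day, divide by 20 billion cells per liter, and you get 10 nanomoles per billion cells per day. For B, the difference is 0.4, giving 20. With the usual assumption of little decay inside the vessels, B takes up riboflavin twice as fast.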